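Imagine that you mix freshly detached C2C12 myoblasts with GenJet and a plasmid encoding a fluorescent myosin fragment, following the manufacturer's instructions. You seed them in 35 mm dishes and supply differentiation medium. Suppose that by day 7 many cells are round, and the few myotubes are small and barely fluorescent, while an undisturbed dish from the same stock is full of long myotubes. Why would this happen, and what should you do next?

**1. What explains the poor cultures?**

Transfecting these myoblasts in suspension with this polymer can impair differentiation and give little expression. The evidence on differentiation is visual only, and the mechanism is unknown. The polymer may stress detached cells, or lifting and replating may leave too few healthy neighbors to fuse. The weak signal may follow from poor differentiation, since the myosin needs muscle chaperones to fold. Your undisturbed dish shows that the stock can fuse, but it cannot separate these explanations.

**2. If your workflow required suspension, how would you narrow down the problem?**

Set up cells transfected in suspension, cells replated without complexes, and cells transfected while attached. Score fusion and expression on day 7. If both replated groups fuse poorly while the attached group fuses, suspect handling. If only the suspension-transfected group fails, suspect the complexes and try a lower dose. Simply raising the cell number by two-thirds does not solve the problem.

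**3. How should you otherwise repeat the experiment?**

Transfect an attached layer at about 95% confluence, which gives much better expression. For each dish, let 2 µg DNA and 8 µL GenJet form complexes in 200 µL serum-free DMEM for 15 minutes at room temperature. Swap the culture medium for a second 200 µL of serum-free DMEM, add the complexes, and hold at 37 °C for 20 minutes. Leaving out that second portion reduces expression, probably through inadequate coverage. Twice the dose or exposure offers no clear gain.

One way to finish is to give 2 mL warm growth medium for 3.5 hours and wash with DPBS. Then feed daily with DMEM plus 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Collect the cells on day 7.

For your next run, leave the myoblasts attached and cover them with the full 400 µL.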